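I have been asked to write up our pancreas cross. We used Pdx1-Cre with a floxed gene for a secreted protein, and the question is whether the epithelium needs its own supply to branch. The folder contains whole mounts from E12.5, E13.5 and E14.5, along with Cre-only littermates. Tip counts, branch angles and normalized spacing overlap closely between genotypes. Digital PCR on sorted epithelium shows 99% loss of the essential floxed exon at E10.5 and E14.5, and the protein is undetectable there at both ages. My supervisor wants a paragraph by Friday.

Before I write that the epithelium can do without this gene, I should recall when that claim goes wrong. An early, familiar driver can leave enough cells undeleted to supply a secreted protein to their neighbors. The organ then looks normal, although another driver, even a later one, might reveal a defect. With only a reporter image in hand, I would describe the genotype and claim nothing more.

Here, however, we measured loss of the exon itself, in the relevant cells, before and during branching. If a fraction p of alleles is deleted, at least max(0, 2p − 1) of the cells are null. With p = 0.99, that means at least 98%, and the protein result agrees. Loss was timely and nearly complete, so I can read the cross in the usual way without waiting for a second driver.

First, I will compare mutants with Cre-only littermates at each stage, treating the embryo as the unit.

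Second, I will report the differences in tip count, angle and spacing with confidence intervals, so readers can see how large an effect could have escaped us. I will also give the fraction of embryos with any abnormality.

Third, I will put the deletion data beside the morphology. Experience with drivers is mixed across labs, and efficiency depends on the allele, so anyone borrowing this design should check loss in their own cross.

Fourth, I will write: "Epithelial expression of the gene is dispensable for pancreatic branching from E12.5 to E14.5, as assessed by tip count, branch angle and spacing."

That sentence makes no claim about later pancreatic function. It also leaves room for compensation by a paralog or the mesenchyme, which combined deletions could test if we pursue the project. The paragraph can go out on Friday.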